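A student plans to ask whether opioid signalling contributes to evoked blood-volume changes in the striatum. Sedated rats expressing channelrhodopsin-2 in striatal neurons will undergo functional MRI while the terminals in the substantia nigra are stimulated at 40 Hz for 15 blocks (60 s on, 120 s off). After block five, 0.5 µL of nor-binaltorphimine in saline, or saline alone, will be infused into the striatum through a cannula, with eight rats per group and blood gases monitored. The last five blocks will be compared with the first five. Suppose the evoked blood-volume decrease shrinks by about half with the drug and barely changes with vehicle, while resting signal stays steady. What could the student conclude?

Blood-volume MRI, usually performed with an intravascular iron agent, reports the amount of contrast-bearing blood in each voxel. A smaller response could therefore reflect weaker constriction, contrast washout or damage from the infusion. If opioids played no part, washout, damage and fatigue of stimulation should shrink the response similarly in both groups. The nearly unchanged vehicle response shows that these are far too small to explain a halving.

The drug could instead alter resting tone, leaving vessels less room to constrict. A shift large enough to halve the response should move the resting signal, which stays steady, and the blood gases provide a check on systemic causes.

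Selectivity needs more care. The final blocks fall roughly 15 to 30 minutes after infusion, when nor-binaltorphimine can also block mu receptors, and its local concentration may be high. This limits assignment of the subtype, but mu blockade would still be opioid blockade.

The student can reasonably conclude that opioid receptor signalling in or near the striatum contributes to the evoked decrease, with kappa receptors and dynorphin the leading candidates. The result does not show whether the receptors act on vessels or through neurons, or that opioids account for exactly half of the response. A structurally different kappa antagonist would test the subtype.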